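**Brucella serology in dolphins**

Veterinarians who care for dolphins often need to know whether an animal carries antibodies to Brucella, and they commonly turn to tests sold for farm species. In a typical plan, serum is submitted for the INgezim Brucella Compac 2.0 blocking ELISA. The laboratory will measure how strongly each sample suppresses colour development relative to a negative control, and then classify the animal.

The serum dilution largely determines whether a positive result deserves belief. At this kit's 40% inhibition threshold, the livestock dilution of 1:5 misclassifies approximately a quarter of zoo dolphins regarded as free of brucellosis, and 1:10 misclassifies about one in fifteen. A dilution of 1:20 eliminates these reactions while preserving those of culture-positive striped dolphins. Further dilution is counterproductive, as infection can escape detection at 1:40. Dolphin serum should therefore be tested, provisionally, at 1:20 (5 µL in 95 µL of diluent) and judged against the same threshold.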